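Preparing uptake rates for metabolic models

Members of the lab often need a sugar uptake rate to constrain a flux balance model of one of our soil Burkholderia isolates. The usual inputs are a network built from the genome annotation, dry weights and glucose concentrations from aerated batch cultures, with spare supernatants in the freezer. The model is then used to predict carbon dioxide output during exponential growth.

1. Measure gluconate and any 2-ketogluconate too, even if the network lacks glucose dehydrogenase. Cells without that annotation can still leave most of their glucose outside as gluconate until later.
2. Add both to glucose, in mM, because each contains six carbons.
3. Multiply the total's decrease by six, then divide by the area under the biomass curve (g·h/L) for that interval. Constrain sugar carbon uptake with this rate, since glucose loss could make the model respire carbon that never entered the cells.
4. Repeat for every variant, because conversion varies and no general correction is established.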